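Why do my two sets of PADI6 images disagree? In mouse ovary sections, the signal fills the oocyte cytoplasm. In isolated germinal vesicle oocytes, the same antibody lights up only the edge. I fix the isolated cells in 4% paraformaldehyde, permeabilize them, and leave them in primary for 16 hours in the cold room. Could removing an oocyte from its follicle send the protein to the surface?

Suspect those 16 hours first. Lattice proteins, including PADI6, can acquire a misleading ring as paraformaldehyde-fixed whole oocytes sit, even without antibody. It resembles poor penetration, but incubating longer backfires. Take fresh cells straight through fixation, permeabilization, and short blocking washes into one hour of room-temperature primary, with no overnight storage beforehand.

Results vary from lab to lab, so test this by parking half the fixed cells in buffer overnight before the same short stain. If only those develop a high edge-to-interior intensity ratio, the ring is artificial and you should trust your sections.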